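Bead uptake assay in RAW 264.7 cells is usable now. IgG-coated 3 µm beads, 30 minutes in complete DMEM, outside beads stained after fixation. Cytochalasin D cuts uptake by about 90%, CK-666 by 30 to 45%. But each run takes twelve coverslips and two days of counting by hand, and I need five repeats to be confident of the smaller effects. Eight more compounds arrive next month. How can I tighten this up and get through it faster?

Move to 96-well imaging plates and automate the counting, which should cut two days to a few hours.

1. Seed about 15,000 to 20,000 cells per well the day before, keeping passages similar and filling the outer wells with PBS.
2. Run compounds in triplicate, with DMSO, cytochalasin D and CK-666 on every plate. All eight fit at two doses.
3. Add about five to ten beads per cell from one opsonized batch. Spin at 300 g for one minute to synchronize contact, then give your usual 30 minutes.
4. Keep the outside stain, add nuclear and whole-cell stains, and image at least 500 cells per well at 20×.
5. Use CellProfiler to count total minus outside beads. Report internal beads per cell, percent of cells with uptake, and cell number to flag toxicity.
6. Compare each compound with its own plate's DMSO, treating separate days as your replicates.

Build the pipeline now and validate it against coverslips you've already counted. Three pilot plates with CK-666 will show how many repeats you need. If variation is mostly between days, it may still be five, but those runs will cover all eight compounds.

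Serum can leave CK-666 inhibition incomplete, though this may not apply to macrophages. If its effect stays small, try a few wells in 0.1% serum with their own DMSO control.

Without a motorized stage, use eight-well chambered coverglasses and take fields manually. Automated counting still saves most of the time.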